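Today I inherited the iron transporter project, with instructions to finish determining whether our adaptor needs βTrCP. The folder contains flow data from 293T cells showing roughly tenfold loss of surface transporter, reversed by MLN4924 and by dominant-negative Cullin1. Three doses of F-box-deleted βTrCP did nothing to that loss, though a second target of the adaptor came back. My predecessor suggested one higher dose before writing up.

What would another dose tell me? Very little, since this reagent can rescue one βTrCP target and never budge another. The precedent is slim, but my inhibitor data point to SCF, so βTrCP stays on my list.

I need cells lacking both paralogs, with every allele read by sequencing. Losing βTrCP2 may slow growth. If early cuts give no clones, I'll target the WD40 repeats and allow for residual activity. Then I'll stably put each paralog back on its own. Vpu mostly uses βTrCP2 against CD4 and tetherin, so ours could be selective too.

My measure will be each line's adaptor-free staining divided by its staining with adaptor. Dependence predicts that ten shrinks toward one, then climbs with the appropriate add-back.

I'll carry our ligase-binding mutant through everything. Wild type should lose its advantage in the knockout and regain it afterward. If the advantage stays, I must ask what else the mutant cannot bind.

I'll abandon βTrCP only if the verified knockout rescues a known dependent target and still loses the transporter.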